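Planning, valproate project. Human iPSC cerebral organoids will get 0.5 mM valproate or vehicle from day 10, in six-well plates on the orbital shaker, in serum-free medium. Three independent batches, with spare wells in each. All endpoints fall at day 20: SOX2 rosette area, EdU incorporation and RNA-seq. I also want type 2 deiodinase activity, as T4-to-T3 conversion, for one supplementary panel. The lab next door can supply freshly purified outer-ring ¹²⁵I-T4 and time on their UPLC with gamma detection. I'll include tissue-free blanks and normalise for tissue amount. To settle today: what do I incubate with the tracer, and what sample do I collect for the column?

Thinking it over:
The easy version would be to add tracer to spare wells and inject the medium next day. Live cells supply their own cofactor and release T3, so that can work. But serum-free doesn't mean free of protein or hormone. The usual B-27 type supplement brings albumin and T3, and albumin binds T4. Valproate at 0.5 mM also binds albumin and could shift the free tracer fraction in just one arm. Add any change in transporters, and labelled T3 in the medium becomes hard to read as enzyme activity.

Then there's the tissue. At day 20 it resembles early fetal neuroepithelium, where I'd expect plenty of type 3 deiodinase and only modest type 2. Type 3 would divert my T4 to reverse T3 and destroy the T3 I'm counting. The column can separate those products, but it can't undo the competition. In a sonicate I can saturate type 3 with unlabelled T3, which largely spares type 2.

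Type 1 worries me much less, since neural tissue should have little and it handles nanomolar T4 poorly. Tracer breakdown is covered by fresh purification and the blanks. Any residual Matrigel would inflate a protein measurement, so my measure of tissue amount will be DNA.

So I'll incubate sonicate, made from spare day 20 organoids washed free of medium and pooled by condition within each batch. It goes into phosphate and EDTA buffer with 20 mM DTT, tracer in about 1 nM T4, and 1 µM unlabelled T3, for three hours at 37°C. I'll stop with cold methanol, spin, and take that reaction supernatant to the column, counting the T3 peak against the blanks. I'm fairly sure this measures the right enzyme, though the signal may be faint. My one addition is a parallel tube with 100 nM unlabelled T4, which should suppress tracer conversion if a small peak really comes from type 2.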